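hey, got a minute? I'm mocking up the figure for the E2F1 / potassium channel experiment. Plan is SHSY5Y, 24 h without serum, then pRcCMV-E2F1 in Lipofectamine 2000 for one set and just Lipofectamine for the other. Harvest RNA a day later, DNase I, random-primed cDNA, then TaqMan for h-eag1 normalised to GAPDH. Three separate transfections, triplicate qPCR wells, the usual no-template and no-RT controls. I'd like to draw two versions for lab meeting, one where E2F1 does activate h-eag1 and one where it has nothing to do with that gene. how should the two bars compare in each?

The bar heights depend first on how many cells respond. Roughly 1 µg of a 7 kb plasmid supplies about 10¹¹ copies to a few hundred thousand cells, so DNA is plentiful, but perhaps only 10–30% of SH-SY5Y cells will express it. RNA comes from the whole well. At 20% efficiency, a fivefold induction in expressing cells appears as 1.8-fold overall, and a tenfold induction as 2.8-fold. Expression begins within roughly 6–12 hours, leaving enough time for a target transcript to accumulate, generally before extensive E2F1-driven apoptosis.

The control receives no DNA, so plasmid uptake or the burden of overexpression could conceivably raise h-eag1 nonspecifically. To double the bar at that efficiency, however, it would have to induce the gene about sixfold in expressing cells, or twofold across the entire culture. Foreign DNA chiefly induces interferon and stress genes, and there is no particular reason to expect h-eag1 to follow them. Competition for transcriptional machinery would more likely lower expression. An empty pRcCMV control would strengthen the eventual claim, but its absence does not change the expected picture.

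A shift in GAPDH is similarly diluted. Even halving it in 20% of cells would inflate the normalised value by only about 11%, well short of a convincing induction.

Both versions should therefore show h-eag1/GAPDH with the Lipofectamine-only bar set to 1. Where E2F1 activates h-eag1, the E2F1 bar should be clearly higher, with about two- to threefold a reasonable illustrative height, although this would not distinguish direct promoter binding from indirect activation. Where E2F1 has nothing to do with the gene, the two bars should be about equal, both near 1 within the scatter between transfections.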